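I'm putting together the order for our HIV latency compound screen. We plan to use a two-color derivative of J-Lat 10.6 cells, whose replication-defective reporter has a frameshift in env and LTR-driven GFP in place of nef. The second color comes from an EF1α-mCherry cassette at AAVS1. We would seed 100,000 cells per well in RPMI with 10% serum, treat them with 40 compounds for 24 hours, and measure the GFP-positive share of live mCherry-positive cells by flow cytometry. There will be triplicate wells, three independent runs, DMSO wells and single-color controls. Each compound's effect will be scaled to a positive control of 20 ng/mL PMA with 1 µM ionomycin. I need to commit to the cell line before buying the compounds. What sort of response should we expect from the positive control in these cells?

J-Lat 10.6 is among the most readily reactivated J-Lat clones, and your control suits it. PMA activates protein kinase C and hence NF-κB, while ionomycin adds calcium signaling through NFAT. Once transcription starts, Tat amplifies it, so responding cells usually form a distinct bright population. The env frameshift and the replacement of nef leave that feedback intact, and without functional envelope there should be no spreading infection or fusion to distort the count.

The added cassette deserves a thought because it defines your denominator. A strong promoter beside the provirus could alter latency, but yours is at AAVS1, away from the proviral integration. Stimulation may shift EF1α output or cell size somewhat, yet mCherry is stable enough that living cells are unlikely to fall out of the positive gate within 24 hours. Spillover between the two proteins is modest, and your single-color controls cover it.

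PMA with ionomycin also makes Jurkat cells clump, slow their growth and sometimes undergo activation-induced death, and induced viral proteins may add to that stress. I would therefore expect fewer live events than in DMSO. At these doses and this duration, 100,000 cells should still leave plenty to count, and measuring a share of live cells keeps lower recovery from looking like weak induction. PMA also lowers surface CD4, but nothing in your readout depends on it.

My expectation is that a clear majority of live mCherry-positive cells will turn green, roughly 60 to 90 percent, against a DMSO background of a few percent or less. PMA should supply most of that effect. I am confident of a large response and less sure of the exact figure, since derivatives and passages vary, and scaling to the control within each run should absorb much of that variation. Many active compounds will probably reach only a fraction of this level, which still leaves a useful range for ranking them.

I would commit to this line and order the compounds with the positive control as planned.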